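To learn where antibodies attack HIV, researchers try removing them from plasma with one subunit of the viral envelope. Antibodies to one sugar-bearing site often escape capture and are misassigned, possibly because they prefer the complete envelope. A simplified target can conceal a real interaction.

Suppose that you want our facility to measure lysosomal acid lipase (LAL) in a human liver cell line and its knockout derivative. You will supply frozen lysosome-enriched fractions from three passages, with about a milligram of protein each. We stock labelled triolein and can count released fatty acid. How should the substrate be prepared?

Any preparation rebuilds a natural target from a few parts, and omitting a supporting part can weaken recognition. Triolein is your subunit, and the lipid surface around it your assembled envelope. An inadequate surface would undercount LAL and make the knockout seem incomplete.

Here the needed ingredient is known, so you needn't recreate the whole assembly. LAL depends on negatively charged phospholipids. Phosphatidylcholine alone can leave knockout mouse liver fractions at wild-type rates, so we reserve it for other acid lipases. Sonicate 300 µM triolein with 45 µM phosphatidylcholine/phosphatidylinositol (3:1 molar) in 100 mM sodium acetate, pH 4.5, then add 5% fatty-acid-free albumin. Since your cells' background may differ, first compare both emulsions with and without the LAL inhibitor Lalistat 2 at 20 µM.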